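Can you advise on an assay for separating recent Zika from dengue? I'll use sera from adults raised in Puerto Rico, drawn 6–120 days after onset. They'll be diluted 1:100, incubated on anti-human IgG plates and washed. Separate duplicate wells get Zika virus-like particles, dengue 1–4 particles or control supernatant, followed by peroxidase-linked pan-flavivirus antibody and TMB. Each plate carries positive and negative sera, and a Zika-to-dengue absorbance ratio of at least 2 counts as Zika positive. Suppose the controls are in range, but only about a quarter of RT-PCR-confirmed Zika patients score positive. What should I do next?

The first thing I'd consider is whose IgG you're capturing. Most adults raised in Puerto Rico have had dengue, so Zika will usually be at least their second flavivirus infection. It rapidly recalls memory B cells making cross-reactive IgG that binds dengue particles as well as or better than Zika particles. Your plate captures IgG regardless of specificity, so both antigen wells light up. To lose a case, the dengue signal need only exceed half the Zika signal, which is very likely here. That could readily account for missing three quarters of cases, and controls can stay in range throughout.

Early sampling could contribute, since some primary infections have little IgG at day 6. But recalled IgG rises quickly and your window runs to 120 days, so this should explain few misses. Saturated wells could also compress ratios toward 1, although bringing them into range won't remove true cross-reactivity. Your existing absorbances will help: I expect most missed cases to be well above control supernatant with both antigens, whereas early sampling would leave both low.

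I would next switch the capture antibody to anti-human IgM, keeping the parallel Zika, dengue and control wells. IgM is generally much more specific for the current virus, even after earlier dengue, and washing away uncaptured IgG stops it competing for antigen. Simply lowering the IgG cutoff would probably start calling dengue or past exposure Zika. Retest the same sera alongside PCR-confirmed dengue cases, including secondary infections, and dengue-immune people without recent illness. Require a minimum signal over background, set the ratio cutoff afresh, and examine sensitivity by time since onset. IgM can be blunted in secondary infections and wanes toward 120 days, so late negatives won't exclude Zika. For those, a Zika NS1 blockade-of-binding assay can support exposure, though it won't establish recency.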